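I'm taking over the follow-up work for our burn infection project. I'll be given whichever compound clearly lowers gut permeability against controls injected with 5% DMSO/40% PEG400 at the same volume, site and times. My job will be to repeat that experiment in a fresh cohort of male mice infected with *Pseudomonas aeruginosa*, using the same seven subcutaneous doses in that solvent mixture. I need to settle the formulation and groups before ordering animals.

The solvent mixture makes me pause, because repeated injections of it ease gut leak, gut inflammation and bacterial spread in this model with no drug present. If compounds were being picked against untreated mice, I could be chasing the vehicle's benefit.

But anything that reaches me will already have clearly beaten identically dosed vehicle. Its controls will have had the same solvents and the same fluid, so I don't need to resolve which of those helps. The margin is benefit beyond the vehicle in either case. Its size might differ in another formulation, but I am being asked to replicate this one.

That leaves me no reason to pilot saline or look for a new vehicle. I'll size the cohort from the compound-versus-vehicle difference, allowing for the tendency of a selected winner to look a little better than it is. I'll randomize, match the injections, assay coded samples and report the difference with its confidence interval. I'm keeping DMSO/PEG400 and ordering mice for the same two groups.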